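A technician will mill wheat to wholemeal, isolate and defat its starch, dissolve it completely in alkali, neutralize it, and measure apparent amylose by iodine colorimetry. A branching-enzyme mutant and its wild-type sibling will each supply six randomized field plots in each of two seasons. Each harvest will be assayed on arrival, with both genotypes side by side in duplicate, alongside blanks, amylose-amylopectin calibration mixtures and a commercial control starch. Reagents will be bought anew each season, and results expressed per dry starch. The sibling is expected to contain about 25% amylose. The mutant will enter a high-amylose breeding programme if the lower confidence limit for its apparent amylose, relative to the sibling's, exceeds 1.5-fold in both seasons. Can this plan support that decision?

With the sibling near 25%, the mutant must reach about 37.5% apparent amylose, plus enough to clear the confidence limit. I need to know whether anything could create or hide a gap of that size.

A branching-enzyme mutant has longer amylopectin chains, which bind more iodine and can read as amylose. That would matter for a claim about true amylose content. Here, though, the criterion is explicitly apparent amylose, and those chains are part of the trait being selected.

High-amylose granules resist dispersion, and lipids compete with iodine, either of which could bias the genotypes differently. Complete dissolution in alkali and defatting deal with both, while neutralization prevents alkali from destroying the iodine colour. Expressing results per dry isolated starch removes differences in moisture and grain starch content.

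Could isolation select unrepresentative granules? Even losing a tenth of the starch, differing from the rest by ten percentage points, would shift the result by only one point. That is small against a required gap of 12.5.

New reagents could change the response between seasons, but each season has its own calibration and side-by-side comparison. A shared proportional error cancels in the ratio. An additive offset would not, but the blanks and amylose-amylopectin mixtures account for background colour, and the control starch would expose drift. Assaying on arrival also gives both genotypes the same storage history.

Precision rests on six plots per genotype, with duplicates averaged. If plots vary by 5 to 8%, the ratio has a relative standard error of about 3 to 5%, so an observed ratio around 1.6 to 1.7 should pass. A marginal mutant might fail, as a conservative rule applied in two seasons intends.

The plan can support the breeding decision, and I would run it as written.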